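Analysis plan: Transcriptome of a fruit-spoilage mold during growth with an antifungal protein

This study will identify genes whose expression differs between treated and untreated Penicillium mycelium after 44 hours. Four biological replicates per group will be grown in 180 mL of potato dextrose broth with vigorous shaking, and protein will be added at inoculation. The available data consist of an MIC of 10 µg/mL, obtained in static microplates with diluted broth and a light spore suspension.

Labeling MIC/40 "sublethal" could leave the treated group with nothing to sequence. Shaken cultures can fail near MIC/60 and barely grow at half that dose, even with fuller medium and denser inoculum.

We will therefore first weigh mycelium grown under the final flask conditions, untreated and at twofold dilutions from 0.625 to about 0.01 µg/mL. Because support for that range is thin, we will extend it until it brackets partial growth. Sequencing will proceed only at a reproducibly inhibitory dose with adequate yield. Flasks per replicate will equal required mass divided by that yield, rounded up.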